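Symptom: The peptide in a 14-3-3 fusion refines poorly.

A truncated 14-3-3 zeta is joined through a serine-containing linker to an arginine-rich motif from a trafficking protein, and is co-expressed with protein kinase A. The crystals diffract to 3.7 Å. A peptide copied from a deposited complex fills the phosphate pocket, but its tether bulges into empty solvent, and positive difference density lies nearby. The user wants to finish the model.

Possible cause: The kinase may have phosphorylated a linker serine just before the arginines. Read backwards, this segment resembles a normal site and can bind in reverse, so a filled pocket does not validate the copied model. Evidence for this is limited, and its frequency is unknown.

Remedy: Remove the peptide and recalculate maps, remembering that an isolated peak may be sulfate. List every tail serine and threonine, noting arginines two or three positions away on either side.

Most importantly, trace the tether from the conserved C-terminal tryptophan, checking neighboring subunits and symmetry mates. Count the residues that fit and note which end of the groove they enter. A residue n positions later reaches at most about 3.5 × n Å between alpha carbons. Long distances exclude early candidates, but only a continuous path that is too short argues against later ones.

Refine feasible candidates identically in both directions, and compare omit density and geometry for each groove. To confirm, replace the linker serines with alanine and see whether the density changes. Report unresolved assignments as ambiguous.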